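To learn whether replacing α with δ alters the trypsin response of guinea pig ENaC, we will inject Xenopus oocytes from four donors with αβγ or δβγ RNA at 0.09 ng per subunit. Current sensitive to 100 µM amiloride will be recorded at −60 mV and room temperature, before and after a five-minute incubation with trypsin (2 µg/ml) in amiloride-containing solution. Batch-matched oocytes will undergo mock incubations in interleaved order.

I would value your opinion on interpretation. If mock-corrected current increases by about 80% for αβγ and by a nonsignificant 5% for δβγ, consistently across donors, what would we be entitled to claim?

I'll start with what else is in the incubation. Amiloride is there to limit sodium loading, but it carries a guanidine group and can inhibit some trypsin-like proteases. Could it be weakening the treatment? It would have to suppress trypsin substantially to explain a flat response, yet the same solution raises αβγ current by 80%. The enzyme is clearly working. Incomplete amiloride washout could depress the second reading, but the mocks share that exposure.

Next I wonder whether amiloride protects both channels equally, since δ-containing channels can be less sensitive to it. Even with a half-blocking concentration of a few micromolar, 100 µM would block roughly 95% or more of the current. Residual sodium loading, handling and rundown are also represented in each channel's mock. To hide an 80% rise, something would have to remove about 40% of the current specifically from trypsin-treated δβγ oocytes, and I see no likely cause here.

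Then there is the dose. Might δβγ respond to more trypsin? It might, although 2 µg/ml for five minutes is an ordinary activating treatment and is demonstrably effective in these batches. More importantly, needing a higher dose would itself be an altered trypsin response. A dose series would matter for claiming complete resistance, but it isn't needed to answer this question.

I think you are entitled to claim that replacing α with δ strongly reduces trypsin activation of guinea pig ENaC in oocytes, with no detectable activation at 2 µg/ml for five minutes. I would support that with the direct comparison of the two mock-corrected responses and give the confidence interval around the 5%. I would leave the mechanism open, because these currents cannot distinguish a channel that escapes cleavage from one that is already processed or already mostly open.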